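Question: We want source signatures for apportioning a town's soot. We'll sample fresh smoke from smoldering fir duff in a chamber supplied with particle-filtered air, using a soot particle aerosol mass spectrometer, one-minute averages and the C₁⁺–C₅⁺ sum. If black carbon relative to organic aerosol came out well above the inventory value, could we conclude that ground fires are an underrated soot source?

Best answer: Most people would suspect traffic soot in the background, but your filtered air excludes it.

I'd look at the detection step, which is energetic enough to do chemistry. Anything formed there gets recorded as though it arrived with the sample. Similarly, iron added to support an enzyme assay can replace a peroxide product with an isomer, probably by breaking its oxygen–oxygen bond, and the enzyme gets the credit.

Your laser probably chars the plentiful organics in smoldering smoke, and the fire would get the blame. A high ratio therefore wouldn't establish your conclusion.

In such smoke, C₅⁺ and above can account for about 90% of the cluster signal. C₅⁺ itself contributes the most, so even your short sum is unsafe. Use only C₁⁺–C₄⁺, recalculate the ionization efficiency for those ions, and take organic aerosol from the same laser-on periods. Before challenging the inventory, confirm that ratio against thermal-optical carbon measurements on filters.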